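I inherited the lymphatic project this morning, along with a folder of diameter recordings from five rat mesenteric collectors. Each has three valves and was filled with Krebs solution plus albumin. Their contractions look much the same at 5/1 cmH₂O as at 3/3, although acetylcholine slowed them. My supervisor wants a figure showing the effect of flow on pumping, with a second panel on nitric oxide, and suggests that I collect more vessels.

More of the same would probably give me more flat traces. Three-valve segments seldom respond to 4 cmH₂O in plain albumin saline, and the acetylcholine result argues against damage. I suspect that their resistance leaves too little shear.

Do I need the length? I don't for this figure, so I'll cut down to two valves, where I expect flow to roughly halve the frequency. After equilibration I'll record two minutes each at 3/3, 4/2 and 5/1, then require 75% of baseline amplitude within ten minutes back at 3/3.

If we later want long pieces, I'll fill the tubing, pipettes and lumen with 1 mM L-arginine in 0.5% albumin saline and call those responses enhanced. I mustn't reuse them for the second panel, though. Arginine competes with L-NAME, so I could wrongly dismiss nitric oxide, and 1 mM blocker would itself weaken pumping. That panel needs unsupplemented short vessels, tested before and after 20–30 minutes of 100 µM L-NAME in the bath.

The shear explanation is only an inference, so I'll start by checking that short pieces respond on our pipettes.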